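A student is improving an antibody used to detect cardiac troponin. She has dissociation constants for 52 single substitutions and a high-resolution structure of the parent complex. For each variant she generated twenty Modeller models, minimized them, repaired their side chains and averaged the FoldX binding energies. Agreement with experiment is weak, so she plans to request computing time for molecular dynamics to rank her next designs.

**1. Has she shown that FoldX is unsuitable?**

She has shown only that FoldX does poorly on these Modeller structures. Her benchmark measures both programs at once. Even from the same template, a different builder can sometimes double a score's correlation.

**2. Why did her careful preparation not settle the matter?**

Averaging reduces differences among models but preserves whatever they all get wrong. Repair does not move the backbone, and minimization usually stays near the starting conformation. An excellent template still leaves the builder to decide how each substitution is accommodated.

**3. What should she do before requesting computing time?**

She should make about twenty Rosetta models of each variant and the parent, with her original template and minimization. She should then apply FoldX and a few other fast scores to both ensembles and correlate the variant averages with ΔG = RT ln Kd. Bootstrapping over variants will show whether any builder and score combination clearly leads. Large gains rest on limited evidence, so she should confirm her choice on held-out variants.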